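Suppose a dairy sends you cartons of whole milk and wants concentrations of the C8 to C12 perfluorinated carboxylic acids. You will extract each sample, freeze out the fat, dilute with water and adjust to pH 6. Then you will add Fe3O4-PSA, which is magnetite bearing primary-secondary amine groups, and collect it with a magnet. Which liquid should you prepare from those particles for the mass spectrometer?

The answer is plain acetone. Thirty seconds of sonication in 2 mL elutes enough to quantify, and you need no base. Many of you would wash with solvent and then elute with ammonia in methanol. But acetonitrile and methanol release these acids too, so a sonicated wash carries analyte into the waste.

We don't know that acetone removes everything. If you change the sequence, keep all fractions until a spiked control shows where the acids go, adding labelled standards only after collection so they cannot mask losses. Check any organic wash before discarding it, and analyse the acetone.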